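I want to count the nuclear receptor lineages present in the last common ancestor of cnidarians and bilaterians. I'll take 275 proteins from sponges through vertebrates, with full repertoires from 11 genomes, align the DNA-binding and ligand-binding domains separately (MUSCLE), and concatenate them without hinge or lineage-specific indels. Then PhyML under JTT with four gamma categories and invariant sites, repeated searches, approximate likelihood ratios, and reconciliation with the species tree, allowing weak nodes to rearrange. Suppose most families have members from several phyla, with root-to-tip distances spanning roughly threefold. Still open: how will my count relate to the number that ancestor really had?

The threefold spread in root-to-tip distances means that some receptors evolve much faster than others, so long branches could attract through chance similarities. To change the count much, this would have to move cnidarian or bilaterian sequences between families with enough support to survive reconciliation. That is unlikely here. The spread is moderate, sampling from several phyla breaks up most long branches, the least alignable regions are gone, and the gamma model discounts matches at fast sites. Any remaining attraction should mainly disturb the deep order among families, which can change while the number of lineages crossing the cnidarian–bilaterian split stays the same.

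Reconciliation will count each lineage shared by cnidarians and bilaterians, plus those missing from one group whose position shows that they arose earlier. Rearranging weak nodes favours the history with the fewest duplications and losses, limiting inflation from tree errors, while lineages with no sampled descendants can go unseen. The count is therefore a reasonable minimum estimate: the ancestor probably had that many receptor lineages or somewhat more.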